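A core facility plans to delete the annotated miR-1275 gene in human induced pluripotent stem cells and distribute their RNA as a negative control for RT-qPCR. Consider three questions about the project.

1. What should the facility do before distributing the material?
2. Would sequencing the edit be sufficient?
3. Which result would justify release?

1. Search a complete assembly for candidate sources, then measure mature miR-1275 in parental cells and two fully deleted, sequenced clones, including a spike-in and blank.
2. No. Like miR-4466, this chromosome 6 microRNA also matches ribosomal repeats that older assemblies largely miss. These are transcribed in several human lines, without proof of mature output. Deletion abolishes the miR-1275 signal in MCF-7, but findings diverge between labs, so these stem cells need testing.
3. Release the RNA when parental cells are clearly positive and the clones read as blank.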